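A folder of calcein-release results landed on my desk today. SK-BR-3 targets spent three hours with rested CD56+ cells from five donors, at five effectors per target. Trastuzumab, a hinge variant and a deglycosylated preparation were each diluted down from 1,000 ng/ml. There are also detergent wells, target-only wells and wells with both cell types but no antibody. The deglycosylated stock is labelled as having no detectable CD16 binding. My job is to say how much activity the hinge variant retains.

Calcein reaches the medium through leakage, natural killing and antibody-driven killing. Target-only wells capture the first, and antibody-free cocultures capture the first two. The deglycosylated wells may contain all three, whatever the label says, because primary effectors can detect activity that binding tests and NK92 cells miss.

I should be ready for that curve to lift near 10 ng/ml, just as trastuzumab levels off, and to reach roughly 40% of trastuzumab's lysis at the highest dose. Treating it as background could remove that much real signal.

So I will compute 100 × (sample − target-only)/(detergent − target-only), then take away each donor's antibody-free lysis from all three curves. Four-parameter logistic fits will give me the hinge variant's log EC50 difference and maximum lysis ratio against trastuzumab, donor by donor.

The deglycosylated preparation gets plotted as a third, weakened antibody. Without a plateau, I can only quote its top-dose lysis and its displacement at equal lysis, perhaps 200-fold. I won't claim a mechanism, since about 0.5% glycosylated carryover could produce that shift. I will request a glycan analysis.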